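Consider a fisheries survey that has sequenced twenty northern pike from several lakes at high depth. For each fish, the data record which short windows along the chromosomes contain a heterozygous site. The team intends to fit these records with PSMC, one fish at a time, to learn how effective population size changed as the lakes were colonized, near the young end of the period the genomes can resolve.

The period of interest falls where each fish supplies few informative events. Local heterozygosity reflects how long ago two chromosome copies shared an ancestor, and copies coalesce at a rate of 1/(2Ne) per generation. Estimated Ne therefore varies roughly inversely with the events assigned to an interval, and a shortfall inflates it.

Two plausible errors follow. Pooling young intervals imposes one size on a changing history. Separating them leaves fewer events behind each estimate. Either could yield a false peak, and since each fish carries different ancestral segments, splitting may help one and harm another.

Hence we fit every fish with `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, otherwise identically. Only the first can expose an error common to both splits. For recent fitted intervals, compute S(i) = Ne(i) / max[Ne(i−1), Ne(i+1)], using the sole neighbor at the edge. Give each fish the pattern that minimizes extreme S, and bootstrap with it. Broad rises escape this penalty, while spikes surviving every pattern remain unresolved.

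This reasoning does not prove the selected curve true, so check it against SMC++ and disregard approximately the newest thousand generations.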